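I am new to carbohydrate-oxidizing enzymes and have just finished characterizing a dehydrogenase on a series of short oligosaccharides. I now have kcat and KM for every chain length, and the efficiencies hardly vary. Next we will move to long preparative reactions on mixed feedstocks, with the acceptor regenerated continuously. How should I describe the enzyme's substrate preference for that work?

Numbers like yours come from brief assays in which the enzyme meets one sugar, almost no product and often a different acceptor concentration from the preparative reaction. Applying them to a mixed feed assumes that none of this matters. Yet longer chains can be oxidized ahead of shorter ones despite similar constants, and even despite similar separate time courses. The cause is unknown, and the evidence covers just one enzyme with chains of two to four residues.

Base your description on an equimolar mixture run under your preparative conditions. Include each sugar alone, use triplicates, and hold enzyme per reducing end constant. Collect several samples while substrate remains, because full conversion erases the differences. Quantify each sugar and its acid by calibrated chromatography, and make sure their sum is stable so that hydrolysis is not mistaken for preference.

For sugars A and B with converted fractions fA and fB, selectivity is ln(1 − fA)/ln(1 − fB). See whether it agrees with the kcat/KM ratio within their combined uncertainty. Until then, say that the individual efficiencies are alike, though longer chains might be used sooner.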